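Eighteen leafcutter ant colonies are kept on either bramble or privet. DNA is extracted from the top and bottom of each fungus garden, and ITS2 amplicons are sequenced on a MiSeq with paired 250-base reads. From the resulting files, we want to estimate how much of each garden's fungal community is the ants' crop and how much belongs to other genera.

A genus with n raw pairs and survival fraction s contributes ns merged reads, giving an observed share of ns / Σ(ns). Losses cancel only when all genera share the same s.

However, quality can collapse mid-read in particular taxa, including Trichoderma. A read's expected errors equal Σ10^(−Q/10), so a hundred bases at Q10 contribute ten, far above maxEE=2. DADA2's truncQ=2 leaves that tail intact. Raising maxEE admits the read, but its errors still obstruct merging. Thus s can approach zero, erasing even a dominant genus.

The tail must therefore go before filtering. Since ITS2 length and the point of collapse both vary, each read needs its own cut. Remove primers and read-through, then apply paired-end Trimmomatic with SLIDINGWINDOW:5:20 to every sample. Filter surviving pairs with truncLen=0 and maxEE=c(2,2), learn errors, denoise and merge.

Merging requires the two remaining lengths to total at least the amplicon length plus 12, so long amplicons may need gentler trimming. These settings are not proven optimal, so check them against a mock community and an analysis without window trimming.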